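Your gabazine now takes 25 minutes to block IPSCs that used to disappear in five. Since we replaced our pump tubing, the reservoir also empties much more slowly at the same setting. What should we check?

Check the new tubing's inner diameter first. A peristaltic pump moves a fixed length of fluid per turn, so halving the bore cuts flow to about a quarter. That would explain both the slow reservoir and the late block.

Collect from the chamber inlet into a measuring cylinder for two minutes. You want your previous rate, typically 2 to 3 mL/min for submerged slices. If it's low, work through these in order:

- The bore may be narrower. Compare it with the old tubing or packaging, since outer diameters can match. Refit the original size, or raise the speed until the measured flow is right.
- The rollers may be compressing it incorrectly, especially if the wall thickness or material changed. Reseat it, tighten the clamp until flow is steady, then go slightly further.
- The swap may have left a kink, obstruction or loose connector. Good flow straight out of the pump but poor flow at the chamber puts the fault downstream, while new bubbles suggest an air leak on the intake side.

If flow is restored but the block is still slow, time some dye from reservoir to chamber with no slice present. Longer tubing adds dead volume, so trim any excess. Gravity feed will keep you recording if you need to order parts.

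Recheck bath level and temperature at the corrected flow, then confirm that gabazine works in about five minutes again. Flag the recordings made since the swap, because slow perfusion also reduces oxygen delivery and may have left washouts incomplete.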